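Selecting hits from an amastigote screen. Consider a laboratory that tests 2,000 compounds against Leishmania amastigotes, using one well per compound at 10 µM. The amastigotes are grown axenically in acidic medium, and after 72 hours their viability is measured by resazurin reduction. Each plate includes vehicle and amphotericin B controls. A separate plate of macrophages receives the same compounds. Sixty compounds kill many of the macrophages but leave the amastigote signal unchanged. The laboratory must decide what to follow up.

Before rejecting a toxic compound as inactive, ask whether the parasite readout depends on a functioning host cell. It appears to do so when malaria hypnozoites are counted inside hepatocytes. There, damaged parasites remain visible until cleared, and a dose that injures the host can stall their removal. Such wells deserve retesting at lower doses even when counts have not fallen.

In this screen, the parasite wells contain no host cells, and resazurin reports the metabolism of the amastigotes themselves. Nothing has to be cleared for the signal to drop, and the death of macrophages on another plate cannot affect it.

The ordinary analysis is therefore correct. Calculate percent inhibition as 100 × (vehicle − test)/(vehicle − amphotericin B), and rank the compounds. Take those that inhibit strongly and spare macrophages into dose-response testing, with the routine check for dye interference, and then confirm them in infected cells. The sixty compounds that harmed only macrophages can be set aside as toxic and inactive under these conditions, without a round of dilutions.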